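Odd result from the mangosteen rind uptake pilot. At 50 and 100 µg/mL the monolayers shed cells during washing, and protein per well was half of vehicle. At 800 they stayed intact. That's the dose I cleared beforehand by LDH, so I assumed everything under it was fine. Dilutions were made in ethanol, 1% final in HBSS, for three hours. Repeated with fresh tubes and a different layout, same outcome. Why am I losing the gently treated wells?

My best bet is that 50 and 100 µg/mL really are toxic, and that 800 delivers less active material to the cells. An ethanolic extract can look harmless at a high dose and damage membranes at lower ones, so a pass at the top doesn't clear the rest. Mangosteen xanthones such as α-mangostin are poorly water-soluble and can damage cells at a few µg/mL, particularly without serum. At 800 the extract may crash out into resinous clumps that take the xanthones with them, while lower doses stay dissolved or finely dispersed.

Two other things could contribute:

- The LDH pass may be false, because rind polyphenols can inhibit or precipitate the enzyme. Tannins at 800 might even fix dead cells in place, so an intact sheet needs a viability stain.
- Three hours in HBSS with 1% ethanol may weaken attachment. Your vehicle wells show this isn't enough alone, but use warm HBSS containing calcium and magnesium, and wash gently.

To separate these, prepare 50, 100 and 800 without cells and hold them at 37 °C for three hours. Look for haze or a film on the tube, spin at about 15,000 g for 10 minutes, and measure α-mangostin in the supernatants by HPLC. Less at 800 than at 100 would strongly support the solubility explanation. Also add each dose to a cell lysate and assay LDH, where lost signal shows interference.

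Alongside that, run cells at 1, 3, 6, 12, 25, 50, 100 and 800 µg/mL, with vehicle and lysis controls. Sample the buffer for LDH at three hours, and don't substitute MTT, which can stay high in freshly damaged cells. Image them with propidium iodide before washing, including killed cells plus extract to check that the colour doesn't mask staining. Widespread staining at 800 would mean that dose was never safe.

For uptake, read upward from the lowest dose and accept only tested doses below the first failure. They should stay in solution, keep LDH release under about 10% of full lysis after subtracting vehicle, and keep viability and protein above about 90% of vehicle, probably around 10 µg/mL or below. Confirm with LDH from the uptake wells themselves. If detection is then difficult, pool wells, or try a higher dose for 30 to 60 minutes and recheck leakage. Set aside the pilot's uptake values, since damaged cells distort the lower doses and deposited extract can pass for uptake at 800.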